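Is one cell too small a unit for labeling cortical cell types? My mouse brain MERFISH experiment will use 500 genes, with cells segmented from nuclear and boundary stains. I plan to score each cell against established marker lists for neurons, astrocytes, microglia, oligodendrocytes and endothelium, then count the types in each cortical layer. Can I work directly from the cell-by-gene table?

Score each segmented cell on several established markers per type, just as you propose. Remove poorly segmented and nearly empty cells, normalize and log-transform the counts, and standardize each gene across cells. Average those values over each marker list, then assign the type whose score clearly leads. For example, use Cx3cr1, P2ry12 and Tmem119 for microglia if they are on your panel. Leave ambiguous cells unassigned, and inspect the outlines of any that carry conflicting markers.

Advice to use units larger than a cell belongs to a different workflow. When mouse brain transcripts from a few hundred genes are put into square bins for independent component analysis, 10 µm bins can give many components that contain a single gene. Starting at 40 µm helps that analysis return multigene signatures.

Your signatures are already supplied by the marker lists, and you have neither a grid nor a decomposition. Pooling would only mix the neighbors you want to count separately. Label the individual cells and tally them by layer.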